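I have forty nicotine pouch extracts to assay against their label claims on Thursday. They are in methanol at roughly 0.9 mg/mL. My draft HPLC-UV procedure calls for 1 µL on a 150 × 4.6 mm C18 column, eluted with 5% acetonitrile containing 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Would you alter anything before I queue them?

Yes, I would go to 20 mM hexafluorophosphate. Nicotine's retention depends on that counterion, and at 5 mM even 1 µL of methanol can give distorted peaks that change with every injection, despite being below 0.1% of the void volume. Put extracts and standards into mobile phase too, if you can. If you can change neither, inject 0.5 µL. The safe limits are poorly mapped, so before Thursday, overlay about six injections of your strongest extract under the final conditions and confirm that shapes repeat as well as areas.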